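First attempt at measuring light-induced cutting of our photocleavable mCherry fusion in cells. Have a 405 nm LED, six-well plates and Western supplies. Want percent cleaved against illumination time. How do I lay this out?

I'd start with 0, 0.5, 1, 2, 5, 10 and 20 minutes, one well each, plus untransfected cells, 24 to 48 hours after transfection. Use separate dishes or plates for each time, because light scatters between wells, and keep the zero in foil. Work under dim red light.

Fix the LED at a distance that covers the well evenly and measure the irradiance if possible, with 10 to 30 mW/cm² a reasonable start. Illuminate in warm HBSS, since medium components become phototoxic, and check for heating in a dummy well. Keep total time in HBSS equal, then immediately lyse each well on ice in 150 µL RIPA with protease inhibitors.

Load equal protein, 10 to 20 µg, and avoid boiling, which splits mCherry and creates misleading bands. Use sample buffer at 37 °C for 10 minutes. If your imager detects red fluorescence, scan the gel directly, checking that total signal isn't falling through bleaching. Otherwise, blot with anti-mCherry and use unsaturated exposures. Blots can badly undercount free mCherry, so probe for the other half too if you can, and calculate loss of full-length as 1 minus illuminated/dark, which needs even transfection. If full-length loses much more signal than the product gains, suspect undercounting.

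Plot cleaved divided by cleaved plus full-length for each lane, calling a blot ratio a share of signal unless those checks agree. Fit an exponential rise from the dark value to a plateau, which may be well below 100%. Adjust the times after this pilot, then repeat on three days. If little full-length disappears, illuminate some lysate close to the LED to see whether dose is limiting.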